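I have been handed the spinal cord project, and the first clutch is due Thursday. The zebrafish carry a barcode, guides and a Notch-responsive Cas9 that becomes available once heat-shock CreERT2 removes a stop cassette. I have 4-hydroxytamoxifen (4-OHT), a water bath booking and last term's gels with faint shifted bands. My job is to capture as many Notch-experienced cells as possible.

My instinct is three well-separated shocks, but that barely beats one, probably because CreERT2 appears too fleetingly to recombine many cells. I need many pulses, which could lift editing from around a fifth to four fifths. I'll give 35 minutes at 37°C at eight hours, then overnight 10 µM 4-OHT. At 24 hours, each embryo gets a PCR tube holding 100 µl of that solution and 16 thermocycler rounds of 25 minutes at 37°C and 45 at 28.5°C. I expect bigger deletions but similar survival. Evidence is slim, so I'll keep single-shock siblings for comparison.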